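Fitting a mortality curve is meant to reveal whether a life-extending treatment lowers initial risk or slows aging. The verdict can be highly significant and still change in the next cohort, probably because the fitted parameters trade off as husbandry shifts death times. The overall survival benefit holds up better.

Matching seawater RNA to reference sequences helps reveal how plankton feed. A second reference collection can erase an apparent seasonal change, probably because each captures different transcripts. In both jobs, statistics calculated within one setup conceal how much the detailed answer depends on it.

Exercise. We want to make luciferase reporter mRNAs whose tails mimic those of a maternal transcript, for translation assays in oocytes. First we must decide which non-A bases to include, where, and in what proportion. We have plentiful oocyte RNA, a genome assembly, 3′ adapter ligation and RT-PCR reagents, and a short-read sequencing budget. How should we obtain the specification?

Solution. The handiest route takes every detail from a single technique, whose own contribution would be invisible however many reads agreed. Amplicon sequencing would be our one cohort or one reference collection. The existence of mixed tails, like the survival benefit, is the sturdier finding, while their layout is fragile. Amplicons can show uridine rivaling adenosine at the first position when other methods barely find it, and the cause is unknown. Our reporters could end up mimicking the assay's output instead of the natural tail.

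Confirm position and frequency in independently prepared libraries before building anything. From one oocyte stage, make both amplicons and ribodepleted RNA-seq. Locate the UTR's end against the genome, and obtain a few dozen RNA-seq reads across it, enough to distinguish about half from a few percent. Specify a uridine-rich start only if both methods show one.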